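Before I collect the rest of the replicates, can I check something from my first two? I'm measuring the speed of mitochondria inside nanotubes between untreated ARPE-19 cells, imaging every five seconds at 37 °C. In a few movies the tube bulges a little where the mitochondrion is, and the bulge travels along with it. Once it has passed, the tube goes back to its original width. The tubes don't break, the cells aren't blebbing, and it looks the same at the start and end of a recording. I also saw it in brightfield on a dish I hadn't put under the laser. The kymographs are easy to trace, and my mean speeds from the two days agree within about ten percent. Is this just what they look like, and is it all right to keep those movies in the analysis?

Yes, that is what they often look like, and you should keep those movies. A mitochondrion can be wider than the tube carrying it, so the membrane stretches around it and relaxes once it has passed. Travelling bulges like this are well described in nanotubes.

Your own checks are reassuring too. Light damage would tend to worsen during a recording, with persistent beading, breakage or blebbing, whereas your tubes recover and show the same thing without laser exposure. Agreement within about ten percent between days is good for this kind of measurement. Dropping these movies could actually bias your speeds, by selecting against larger mitochondria or thinner tubes.

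Collect the remaining replicates with the same settings. Trace the same feature each time, ideally the centre of the mitochondrial signal, and keep one rule for whether pauses count towards mean speed. It costs little to note whether each track has a visible bulge as you go, in case you later want to compare the two groups. For statistics, summarise by independent experiment, since mitochondria from the same dish aren't independent replicates.

Save one clear example with brightfield and fluorescence side by side, as it would make a nice supplementary movie.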